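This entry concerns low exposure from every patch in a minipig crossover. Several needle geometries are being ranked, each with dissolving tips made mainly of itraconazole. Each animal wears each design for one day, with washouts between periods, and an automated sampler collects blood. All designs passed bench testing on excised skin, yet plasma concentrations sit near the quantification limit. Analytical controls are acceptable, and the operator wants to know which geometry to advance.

Plasma curves after patch removal reflect only the drug that stayed in the animal. Poorly soluble, heavily loaded tips can need days to detach in living minipig skin, even when they dissolve within hours on the bench. Removing every design too soon can make them all look ineffective.

1. Suspend the ranking and inspect used patches for attached tips. Quantify drug in patches, dressings and wipes, treating the missing amount as an upper limit on delivery.
2. Image insertion in vivo where possible, because shallow penetration produces the same symptoms.
3. Repeat with 24, 48 and 96 hours of wear. Program samples just before and closely after removal, then daily for a week, then weekly.
4. Estimate absorption by deconvolution against intravenous data.
5. Rank the designs at the shortest tolerated wear that clears the tips, brings residual drug to a plateau and sustains exposure. Recheck the washout, since a depot may now persist.

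No universal wear time has been established, so confirm it for each geometry.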